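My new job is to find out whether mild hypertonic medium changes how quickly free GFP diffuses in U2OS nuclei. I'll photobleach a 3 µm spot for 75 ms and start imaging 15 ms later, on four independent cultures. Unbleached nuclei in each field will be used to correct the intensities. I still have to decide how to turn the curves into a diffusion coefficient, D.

Fading from repeated imaging comes to mind first, but the reference nuclei take care of that.

What bothers me is asking for "a" coefficient. If a signal comes from a mixture, one fitted rate depends on the proportions as well as the speeds. A shift in either looks much the same in the output.

Suppose shrinkage leaves a few percent of the GFP moving slowly. Those molecules would spend the whole pulse in the spot and be overrepresented among the bleached ones. My D would drop, and I'd say that crowding had slowed all the GFP, even if the fast D hadn't moved. I can't assume this happens, because labs disagree on whether free GFP has a slow pool at all. I need to check in both media.

I'll simulate diffusion inside each measured outline, with the 75 ms pulse and 15 ms delay, adjusting the bleaching rate to reproduce the first post-bleach profile. Imaging losses stay out, since the data will already be corrected. One component comes first, fitted through the tail. Then I'll try two, from several starting points around 50 µm²/s, 1 µm²/s and 5% slow. The second pool stays only where it removes a mismatch that repeats across cultures, most likely in the earliest frames. Finally, I'll compare fast D and pre-bleach slow fraction separately, resampling cultures for confidence intervals.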